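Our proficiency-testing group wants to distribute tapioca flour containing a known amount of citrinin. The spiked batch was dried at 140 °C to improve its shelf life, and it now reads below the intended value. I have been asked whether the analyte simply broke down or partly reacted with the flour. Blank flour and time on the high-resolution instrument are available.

A quick mock-up with methyl glucoside cannot settle this, because that compound can degrade citrinin yet yield next to no visible adduct. I will heat citrinin on starch itself, then treat that preparation, our batch and blank flour with thermostable α-amylase for half an hour at 95 °C.

My LC-MS list needs citrinin plus sugar minus water minus CO₂, meaning protonated ions at 369.154 and 531.207. The simple ester is too faint to rely on. Support for these identities is slim, so I will compare retention times and fragments between the digests.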